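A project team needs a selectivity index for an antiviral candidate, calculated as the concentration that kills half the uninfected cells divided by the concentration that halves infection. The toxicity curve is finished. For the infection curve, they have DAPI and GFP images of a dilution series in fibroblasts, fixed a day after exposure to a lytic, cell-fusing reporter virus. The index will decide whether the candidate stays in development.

Most people would fit the fraction of nuclei in green regions. However, infected cells glow, fuse and then fade as they die, sometimes remaining attached. Among N nuclei, G lie in green regions and D in dark syncytia, so infection is (G + D)/N. Omitting D probably lowers vehicle values most, inflating the inhibitory concentration and shrinking the index.

Because fusion gathers nuclei, recover D from DAPI clusters lacking GFP, validating against hand-marked syncytia and uninfected wells. Fit the combined fraction, reporting syncytia, GFP area and cell number alongside. The bias has no established size, so compare both fits.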